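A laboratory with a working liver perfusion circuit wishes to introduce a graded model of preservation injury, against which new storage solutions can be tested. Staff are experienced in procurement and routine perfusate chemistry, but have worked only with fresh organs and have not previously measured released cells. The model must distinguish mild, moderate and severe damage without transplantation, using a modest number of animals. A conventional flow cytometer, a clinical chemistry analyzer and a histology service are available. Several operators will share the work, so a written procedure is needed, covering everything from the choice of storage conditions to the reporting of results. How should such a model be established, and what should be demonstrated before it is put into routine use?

Vary only cold storage time, and validate cell release against established injury measures.

1. Pilot rat livers after 0, 12, 24 and 48 hours in UW solution at 4 °C, randomizing four per group across operators.

2. Standardize flushing, then reperfuse for 60 minutes with oxygenated Krebs-Henseleit buffer at 37 °C and 3 ml/min/g. Collect the first 100 ml, mixed recirculated perfusate and a final flush separately. Plan to grade from recirculated perfusate, since severely injured livers can yield intact hepatocytes late and initially look mildly damaged.

3. Stain each fraction within an hour for viability, CD45 and a hepatocyte marker, adding counting beads.

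4. Report hepatocyte percentage and cells, ALT, LDH and bile per gram, alongside portal pressure, blinded histology and exclusions.

Before routine use, confirm that the chosen fraction orders the groups correctly, as release timing may vary between protocols. Demonstrate linear recovery of spiked hepatocytes, agreement between operators, reproducible separation of three grades in an independent series, and detection of a known inferior solution, such as saline. If grades overlap, lengthen recirculation or adjust storage durations. Screen new solutions at moderate injury, with concurrent UW controls.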